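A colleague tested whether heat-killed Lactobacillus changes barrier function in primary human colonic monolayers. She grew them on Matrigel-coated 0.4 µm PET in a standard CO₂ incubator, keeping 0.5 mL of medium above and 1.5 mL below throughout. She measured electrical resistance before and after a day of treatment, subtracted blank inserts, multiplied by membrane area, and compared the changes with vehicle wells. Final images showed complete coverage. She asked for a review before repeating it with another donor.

Her setup is appropriate, and she can repeat it unchanged. Colonic sheets on this membrane tend to break down at an anaerobic air-liquid interface, particularly during bacterial coculture, and that is when 8 µm PET with a dried collagen film is worth making. Her cells stayed under medium in an oxygenated incubator, where the ordinary insert works well. Blank-corrected resistance multiplied by area is the right readout, and the vehicle wells account for drift. She should keep the measurement temperature consistent and compare treatments within each donor.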